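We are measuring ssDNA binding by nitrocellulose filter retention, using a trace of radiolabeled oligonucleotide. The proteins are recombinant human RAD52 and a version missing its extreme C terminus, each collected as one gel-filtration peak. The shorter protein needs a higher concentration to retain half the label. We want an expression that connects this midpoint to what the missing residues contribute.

Each protein was pooled from gel filtration, which can leave open and closed RAD52 rings together. These forms match by SDS-PAGE, intact mass and circular dichroism, yet closed rings bind roughly tenfold more weakly, lack RPA stimulation and can be enriched by C-terminal deletions.

Let P be the ring concentration and f the open fraction. With trace DNA and independent forms, their contributions add:

bound/free DNA = fP/Kd(open) + (1−f)P/Kd(closed).

At the midpoint this ratio equals one, so

1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed).

Lowering f from two thirds to zero therefore raises the midpoint about sevenfold without changing either affinity. The midpoint alone cannot tell you what the residues do.

To eliminate f, separate each preparation by high-resolution cation exchange (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl). Confirm by electron microscopy that the earlier peak contains open rings, then titrate open against open. A vanishing difference points to control of ring opening.

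Laboratories disagree on whether both forms occur, and the affinity gap is approximate, so verify both with your material.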